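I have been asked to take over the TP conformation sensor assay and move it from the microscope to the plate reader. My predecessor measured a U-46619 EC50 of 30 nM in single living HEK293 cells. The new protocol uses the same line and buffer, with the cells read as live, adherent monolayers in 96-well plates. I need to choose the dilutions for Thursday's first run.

Normally I would centre the series on the known EC50, which can miss the plateau when a prostanoid receptor moves into membrane fragments. Affinity can then fall roughly 10- to 30-fold, even with an unamplified sensor in matched buffer. Results vary between laboratories, so anyone disrupting cells should check against intact ones.

My monolayers stay intact, however. Only the instrument changes, so I have no reason to budget for that loss. I will run half-log steps from 1 to 1,000 nM, centred on 30 nM, confirm the plateau and fit as usual.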